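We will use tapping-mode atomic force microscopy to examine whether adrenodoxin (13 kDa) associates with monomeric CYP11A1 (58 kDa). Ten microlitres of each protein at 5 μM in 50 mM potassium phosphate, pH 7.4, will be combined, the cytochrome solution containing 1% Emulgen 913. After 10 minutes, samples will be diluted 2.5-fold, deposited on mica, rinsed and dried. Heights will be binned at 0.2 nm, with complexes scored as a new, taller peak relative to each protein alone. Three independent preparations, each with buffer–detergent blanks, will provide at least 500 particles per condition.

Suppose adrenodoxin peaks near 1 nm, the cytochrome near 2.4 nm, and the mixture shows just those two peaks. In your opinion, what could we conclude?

I first need to know how tall a complex would be. If adrenodoxin sat on top of the cytochrome, I might see up to 3.4 nm, which would be easy to resolve. But nothing ensures that orientation. Lying side by side, the pair would still measure about 2.4 nm. Even as one compact particle, adding 13 kDa to 58 kDa increases volume by 22% and height by roughly 7%, or 0.17 nm. That is less than one bin and probably well within the peak's width. Complexes could therefore be plentiful yet hidden.

Would they survive preparation? Each protein is at 1 μM after dilution, so an illustrative dissociation constant of 0.1–1 μM gives roughly 40–70% binding, leaving free adrenodoxin to supply its own peak. The interaction is reversible and largely electrostatic, so rinsing and competition from charged mica could reduce the surviving fraction considerably.

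I would conclude only that no distinctly taller species was retained on the mica. The result does not show that the proteins fail to associate, and since adrenodoxin is this cytochrome's established electron donor, missed binding is the likelier explanation. I would test binding in solution, by adrenodoxin-induced haem spectral shifts or carbodiimide cross-linking, at matched salt and Emulgen concentrations.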